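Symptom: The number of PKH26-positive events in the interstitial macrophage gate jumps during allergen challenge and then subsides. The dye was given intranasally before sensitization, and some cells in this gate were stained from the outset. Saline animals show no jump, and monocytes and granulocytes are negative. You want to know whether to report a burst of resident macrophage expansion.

Possible cause: Transiently labeled dendritic cells may be entering the gate. Negative monocytes and granulocytes cannot exclude this, nor can clean baseline, saline or endpoint samples.

Action: Examine labeled, allergen-exposed mice one day into the challenges and, ideally, as they finish. Include labeled saline controls and an undyed allergic mouse. Separate dendritic cells by low CD68 before inspecting PKH26, then compare their positive counts and fractions with controls. If these are elevated, report expansion only if it survives tighter gating, and corroborate residency independently. Initial interstitial labeling can be normal, so record it as your reference.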